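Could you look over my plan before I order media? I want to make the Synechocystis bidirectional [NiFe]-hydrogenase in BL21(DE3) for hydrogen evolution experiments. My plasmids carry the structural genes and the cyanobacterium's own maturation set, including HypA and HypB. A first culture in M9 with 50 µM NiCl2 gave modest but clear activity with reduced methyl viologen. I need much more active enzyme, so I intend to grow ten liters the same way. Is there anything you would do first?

Hydrogenase activity from BL21 has no universal relationship to added nickel. The host imports the metal poorly, yet adding more helps only some systems. The Cupriavidus necator soluble enzyme in M9 autoinduction needs just 1 µM, even without a permease, and gains nothing or loses activity at 25–100 µM. Its IPTG-induced regulatory counterpart can improve up to 100 µM, even with a permease. These mixed results are unexplained, so your 50 µM could be too much or too little. Check before scaling up.

1. Grow small triplicate cultures with 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, holding induction, harvest and lysis constant.
2. Record cell density and hydrogen evolution per milligram of protein, so that extra biomass cannot pass for better enzyme.
3. Scale up at the smallest concentration that reaches peak specific activity.

If activity remains modest, try co-expressing the permease HoxN1. It roughly doubles or triples activity for the Cupriavidus soluble enzyme, which extra nickel cannot do. Yours may respond differently, so repeat the series after adding it.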